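A chemist naturally assumes that a crystal contains the compound that was dissolved. Yet over weeks in ethanol and water, a normally stable trifluoromethyl group can occasionally become a carboxylic acid, and still give fine crystals. Whenever preparation is slow, an orderly result may describe something that formed along the way.

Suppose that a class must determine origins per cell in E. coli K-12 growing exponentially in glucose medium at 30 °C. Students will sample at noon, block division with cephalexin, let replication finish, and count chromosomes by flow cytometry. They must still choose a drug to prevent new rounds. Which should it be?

The noon culture corresponds to the dissolved compound, the incubation to crystal growth, and sharp peaks to the fine crystals. Origins that fire after noon yield complete chromosomes, and so raise the count unnoticed. The chemist can try faster crystallisation, but the class must wait for forks to finish. Everything therefore rests on how soon initiation stops.

Chloramphenicol ends translation almost instantly, but can leave initiation running longer than rifampicin does, probably because transcription persists. Its count may be roughly a quarter higher, and should be reported as an upper bound.

The class should add 300 µg/ml rifampicin with 36 µg/ml cephalexin, allow about four hours, and confirm that the histogram has stopped changing. Because laboratories disagree about the difference, one group should split its culture, run both drugs with cephalexin, and compare the means.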